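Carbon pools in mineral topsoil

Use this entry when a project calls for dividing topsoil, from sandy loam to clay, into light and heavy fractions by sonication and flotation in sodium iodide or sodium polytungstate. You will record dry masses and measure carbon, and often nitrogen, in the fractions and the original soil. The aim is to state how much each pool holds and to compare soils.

1. Choose one liquid for the whole project. At equal sonication energy, iodide yields more mineral-associated and less intra-aggregate carbon than polytungstate.

2. Analyse the reagent powder for carbon and nitrogen, and clear its use with the analyser operator. Residue will enter the instrument with your samples.

3. Record the starting dry soil mass, separate the fractions and draw the liquid off the heavy one.

4. Do not wash the heavy fraction. This step matters most. At a separation density of 1.85 g/mL, three 80 mL washes per 10 g of soil remove about a tenth of total soil organic carbon. The loss runs from almost zero to a fifth depending on the soil, so uniform washing still biases comparisons. It is not established for subsoils, light fractions or sodium-free liquids.

5. Dry, weigh and homogenise the fraction with its salt, so that the analysed portion represents what you weighed. Remove any carbonates by acid fumigation in a fume hood, since they would count as carbon.

6. Calculate pool = concentration × fraction mass ÷ starting dry soil mass. Salt dilution cancels when concentration and fraction mass both include it.

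7. Divide the sum of the pools by bulk soil carbon to find recovery. Expect it to be somewhat below 100% even without washing.

8. Check nitrogen recovery independently, since omitting washes does not repair it. Polytungstate containing nitrogen inflates recovery, in which case try a low-nitrogen grade first. Nitrogen-free iodide returns only about half to four-fifths, washed or unwashed, for unknown reasons.

9. Before adopting washing for any material, compare carbon recovery in washed and unwashed replicates. With few replicates a loss of a tenth can escape significance, so wash only if you can exclude a loss that matters for that soil and liquid. Otherwise measure carbon unwashed, and wash a separate portion for analyses that require it.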